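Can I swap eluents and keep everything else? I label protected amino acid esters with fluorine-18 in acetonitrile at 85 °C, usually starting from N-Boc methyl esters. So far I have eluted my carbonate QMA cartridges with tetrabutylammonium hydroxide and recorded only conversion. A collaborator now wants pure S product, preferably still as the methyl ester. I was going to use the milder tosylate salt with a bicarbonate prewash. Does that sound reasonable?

Best answer: Expect close to a racemate with either salt. Your precursor's alpha proton is readily removed on heating with base, and tosylate pushes basic anions off the resin into your vial. The bicarbonate prewash raises eluate pH further. If you use tosylate, give a 46 mg cartridge just 2 mL of water, and watch for lower, more erratic yields.

Put your effort into the protecting groups. Moving to a tert-butyl ester preserves most of the enantiomeric excess (ee), and also replacing Boc with trityl can preserve virtually all of it, even with hydroxide. If the methyl ester is essential, try N-trityl protection or esterify after labeling. Both routes need validation.

To validate one, establish chiral HPLC separation with a racemic standard, then calculate ee = 100 × (S − R)/(S + R) from peak areas before and after labeling. That check matters because the evidence behind this ranking is limited, and the advice on prewashing rests on aqueous pH rather than direct ee measurements.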